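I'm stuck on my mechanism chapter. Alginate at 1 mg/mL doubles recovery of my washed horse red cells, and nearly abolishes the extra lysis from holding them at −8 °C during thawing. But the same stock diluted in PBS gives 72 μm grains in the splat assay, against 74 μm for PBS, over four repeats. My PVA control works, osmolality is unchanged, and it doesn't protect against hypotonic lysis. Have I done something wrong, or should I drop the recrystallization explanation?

Nothing suggests you've done anything wrong, but don't drop the explanation until you've run the splat with cells. A polymer that is inactive in buffer can still inhibit recrystallization with red cells present. Alginate may not behave this way, but your −8 °C hold makes it worth testing first.

Run buffer, alginate, cells alone and alginate plus cells, with at least three independent replicates and matched hold times. Use your exact freezing medium, since alginate is sensitive to ionic strength and calcium. Use washed cells at your usual hematocrit, then a range around it, matched between groups. If alginate reduces grain size proportionally more with cells than without, inhibition is cell-dependent. Confirm it by following the same groups in a sucrose sandwich assay.

If grain size is still unchanged, I'd drop that mechanism. Cells at −8 °C also face concentrated salt and crowding in narrow channels, and my next bet is that freezing concentrates alginate into a viscous phase that cushions cells or slows their exchange of water and salt. Your hypotonic test argues against general membrane strengthening, but doesn't test shrinkage and re-expansion. Expose cells to roughly 2.2 M NaCl at −8 °C without ice for the same time, then return them to isotonic conditions. Compare no alginate with 1 and about 15 mg/mL, the latter mimicking freeze concentration. Protection would point to reduced salt injury. In a separate freeze, a viscosity-matched polymer such as dextran would test whether the effect is specific to alginate.

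You can already write that alginate reduces injury during warming without detectable recrystallization inhibition in PBS, and that inhibition with cells remains untested. If the combination is active, say it may contribute to protection, since smaller grains alone don't prove the cause.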